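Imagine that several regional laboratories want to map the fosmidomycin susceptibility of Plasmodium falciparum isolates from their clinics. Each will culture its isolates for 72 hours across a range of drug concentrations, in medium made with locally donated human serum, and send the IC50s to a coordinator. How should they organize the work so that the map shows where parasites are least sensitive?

Send every laboratory the same lot of serum, and have them all use it at the same concentration. Otherwise, your map may partly be a map of blood donors.

Here is why. Fosmidomycin stops the parasite making isoprenoids, but a prenol kinase lets it scavenge a partial substitute from plasma. Our best guess for that substitute is geranylgeraniol. With the NF54 strain in 10% plasma, taking the lipids away makes the drug about three times as potent. That figure belongs to NF54 cultures. It may differ for your isolates in serum, and it does not establish an effect in patients.

So have the coordinator test whole and delipidated portions of the shared lot in parallel, three times, with matching red cells and readout. The delipidated medium gets 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. A consistent drop in IC50, with similar drug-free growth, tells you that the medium matters.

Would switching to AlbuMAX I abolish salvage? No, the kinase protects there too. Choose one supplement, state it, and map only values measured in it.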